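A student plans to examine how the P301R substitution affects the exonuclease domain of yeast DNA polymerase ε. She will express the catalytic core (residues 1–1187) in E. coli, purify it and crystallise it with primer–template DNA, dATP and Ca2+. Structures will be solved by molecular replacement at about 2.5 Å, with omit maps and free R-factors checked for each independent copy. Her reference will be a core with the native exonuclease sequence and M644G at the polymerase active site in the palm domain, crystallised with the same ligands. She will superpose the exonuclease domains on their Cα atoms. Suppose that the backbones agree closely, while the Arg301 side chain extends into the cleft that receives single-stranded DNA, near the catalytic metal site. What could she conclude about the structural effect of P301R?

She could conclude that P301R leaves the fold of the exonuclease domain essentially unchanged and acts locally, placing a long, positively charged side chain in the cleft that receives single-stranded DNA. This suggests that Arg301 impairs proofreading by obstructing the primer's 3′ end as it approaches the catalytic site.

The close Cα agreement shows that replacing the proline causes no substantial backbone rearrangement in this crystallised state. A resolution of about 2.5 Å is adequate for that comparison, although it would not establish shifts of a few tenths of an ångström. It is also sufficient to place an ordered arginine side chain, with omit maps guarding against model bias and the independent copies showing how consistently it adopts that position.

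The reference carries M644G, so it is reasonable to ask whether it can stand in for wild type. To mislead her, that substitution would have to reshape the exonuclease domain. Residue 644 lies in the palm, in a separate domain whose active site is roughly 30 to 40 Å from the exonuclease site, and the reference's exonuclease sequence is native. Superposing only the exonuclease domains also removes any small difference in how the domains sit relative to each other. Moreover, the backbones agree, so M644G could be concealing a change only if two unrelated substitutions had produced the same distortion, which is very unlikely. The position of Arg301 comes from the mutant's own density in any case. The reference is therefore suitable.

Proline is compact and uncharged, whereas arginine reaches several ångströms farther and can interact with DNA phosphates or the acidic residues that bind the catalytic metals. Exonuclease and DNA-binding assays would measure the functional consequences. The structural result is an intact domain with Arg301 intruding into its substrate cleft.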